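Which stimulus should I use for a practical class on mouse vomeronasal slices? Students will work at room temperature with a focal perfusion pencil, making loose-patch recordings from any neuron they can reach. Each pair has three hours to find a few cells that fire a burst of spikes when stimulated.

Best answer: With single-cell recordings, ask whether the response will stand clear of the noise. That becomes a problem when you need a small fraction of an already small signal. In voltage clamp at −70 mV, 1:100 urine gives only 2–4 pA, so measuring partial block calls for finding the rare cells that give about 500 pA to the sulfated steroid E1050.

Your students, though, are detecting spikes. These neurons have input resistances of gigaohms, so a few picoamperes can make them fire, and the spikes are easy to see. What matters is how soon each pair finds a responder. Use urine at 1:100 in extracellular solution, which is free and activates about 40% of neurons.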